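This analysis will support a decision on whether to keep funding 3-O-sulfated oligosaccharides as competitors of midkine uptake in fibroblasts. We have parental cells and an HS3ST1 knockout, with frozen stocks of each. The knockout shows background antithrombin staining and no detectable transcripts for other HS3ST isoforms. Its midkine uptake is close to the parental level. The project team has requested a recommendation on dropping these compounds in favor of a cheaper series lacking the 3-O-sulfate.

We will first measure which 3-O-sulfated structures the knockout still contains. Staining and qPCR can both be negative while the bulk of the modification persists, so normal uptake cannot yet justify dropping the compounds. Evidence on the size of this remainder is too sparse to substitute for measurement.

About four million cells per genotype will undergo proteolysis, addition of a carbon-13 recovery standard, anion exchange, and desalting. Labeled standards for several 3-O-sulfated motifs will precede digestion with heparin lyases I and II, and labeled disaccharides will follow it. We will quantify 2-aminoacridone-tagged tetrasaccharides and disaccharides by LC-MS/MS, using amount = (native area / standard area) × standard amount. We will also check recovery and shifts in N-, 2-O- and 6-O-sulfation.

Only structures that disappear will be classed as dispensable. Retained and unmeasured structures will remain candidates.

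If heparinase reduces uptake, we will compare synthetic pairs differing only by a 3-O-sulfate in binding and uptake competition assays. We will recommend the cheaper partner wherever it performs equally well. Any advantage of the sulfated partner could reflect charge alone.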